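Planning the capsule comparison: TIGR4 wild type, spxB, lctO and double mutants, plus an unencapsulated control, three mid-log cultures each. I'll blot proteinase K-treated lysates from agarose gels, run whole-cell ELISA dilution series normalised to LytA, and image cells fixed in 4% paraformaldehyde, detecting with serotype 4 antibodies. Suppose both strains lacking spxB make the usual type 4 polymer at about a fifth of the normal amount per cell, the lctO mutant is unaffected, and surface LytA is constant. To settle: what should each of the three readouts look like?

All three readouts depend on serotype 4 antibodies, so a chemically altered capsule could look like a missing one in all of them. That would require a change in the epitopes, however, and these mutants make the usual type 4 polymer. Antibody binding should therefore follow the amount present. Constant surface LytA also means that normalisation will preserve the difference per cell.

With equal cell equivalents loaded, the blot should show the capsule as a high-molecular-weight smear whose intensity reflects quantity. The ELISA will give the best numerical comparison, taken from the unsaturated part of the dilution series. Imaging at fixed exposure will be less quantitative, since even a reduced capsule can outline a cell.

Wild type and the lctO mutant should look alike throughout, with strong smears, overlapping ELISA curves and bright surface staining. The unencapsulated control should give only background. The spxB and double mutants should match each other, showing a much fainter but detectable smear, a LytA-normalised ELISA value of roughly 20% of wild type (about a fivefold shift along the dilution axis), and dimmer, thinner or patchier surface staining that remains above the unencapsulated control.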